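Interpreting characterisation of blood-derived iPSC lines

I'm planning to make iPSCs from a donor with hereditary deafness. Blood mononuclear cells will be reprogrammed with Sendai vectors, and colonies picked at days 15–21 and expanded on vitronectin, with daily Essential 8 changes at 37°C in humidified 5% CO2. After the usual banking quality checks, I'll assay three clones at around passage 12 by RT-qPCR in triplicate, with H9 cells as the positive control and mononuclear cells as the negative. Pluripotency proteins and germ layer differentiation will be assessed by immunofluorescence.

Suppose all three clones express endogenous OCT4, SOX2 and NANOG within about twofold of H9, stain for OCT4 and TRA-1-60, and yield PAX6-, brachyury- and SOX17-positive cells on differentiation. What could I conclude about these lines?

My first thought is whether anything other than reprogramming could produce these results. Mycoplasma can grow unnoticed over weeks and alter expression and differentiation. But testing for it is part of the usual banking checks, and it would have to create a convincing pluripotency programme and three lineage responses to mislead me here. Infection is much more likely to impair those, so I'd dismiss it.

I also wonder about residual Sendai vector, which can persist at passage 12 and contribute OCT4 protein. It wouldn't be counted by endogenous-specific primers, though, and it encodes neither NANOG nor the TRA-1-60 antigen. Differentiation also argues against strong continuing transgene expression. I'd rely on the banking clearance test before calling the lines vector-free, but persistence is a poor explanation for the whole pattern.

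With the controls behaving and banking checks passed, I'd conclude that you have three successfully reprogrammed iPSC clones, with endogenous pluripotency gene expression comparable to H9 and the capacity to form early ectoderm (PAX6), mesoderm (brachyury) and endoderm (SOX17) in vitro. That meets the usual working standard for pluripotency. Once the donor's variant is confirmed in them, they are suitable starting material for modelling the deafness, with inner ear differentiation and any disease phenotype still to be established.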